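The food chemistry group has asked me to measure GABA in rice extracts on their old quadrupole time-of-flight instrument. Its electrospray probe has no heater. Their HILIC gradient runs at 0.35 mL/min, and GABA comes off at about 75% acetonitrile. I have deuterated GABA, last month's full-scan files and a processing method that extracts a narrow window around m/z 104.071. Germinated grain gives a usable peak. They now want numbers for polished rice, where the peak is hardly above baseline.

Extract m/z 145.097 alongside 104.071 before touching the source. That is my first job, because an amine sprayed from this much acetonitrile without probe heating can appear mostly as [M+ACN+H]⁺. Accurate mass won't help if my window sits 41 units below most of the signal.

If the two traces coelute, I'll inject standards through the column at several nebulizer settings and LC flows, writing down both absolute intensities. Simply opening up the gas could give me more ions overall while wiping out protonated GABA, and fast flow pushes the balance the same way.

Next I'll try strong drying, though neither that nor declustering is sure to bring the lighter ion back. If the adduct stays on top, it becomes my first choice for quantification, divided by the deuterated standard's adduct area at fixed source settings. For MS/MS confirmation I want a fragment of GABA itself, since losing solvent says little about identity.

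I'm extrapolating from thin evidence on a different compound and instrument. I'll compare both ions in spiked rice extract and keep whichever measures low levels better.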